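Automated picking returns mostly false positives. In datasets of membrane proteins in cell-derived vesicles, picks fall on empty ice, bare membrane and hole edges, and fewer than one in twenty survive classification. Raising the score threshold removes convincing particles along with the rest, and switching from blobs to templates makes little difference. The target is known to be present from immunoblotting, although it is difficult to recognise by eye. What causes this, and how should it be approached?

Most likely the target is too sparse. An immunoblot can be strong when most vesicles contain no copies, and pickers respond more to membranes and hole edges than to a small protein, so higher thresholds favour those features.

Check abundance first on a Coomassie gel, ideally with mass spectrometry, against vesicles lacking the target. If it is a minor component, improve expression and affinity-purify the vesicles through an exposed tag, eluting gently with peptide or protease. Follow this with size exclusion and freeze the void peak, since free protein can persist through washing and may lower contrast even where the ice looks empty.

If the target is abundant, the membrane is probably dominating picking and alignment. Mask hole edges, segment the vesicles with a tool such as Vesicle Picker, and extract overlapping boxes every 4 to 6 nm along the membranes. Subtract or downweight the bilayer, classify into 100 to 200 classes, and remove duplicates. Train Topaz on 500 to 1,000 convincing particles and repeat two or three times, including top views where possible. Low survival is acceptable if the retained classes improve.

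The protein may also protrude too little to align, in which case a rigidly bound Fab provides a landmark. A few tomograms of antibody-labelled vesicles can establish whether it is present in useful numbers before further collection.

Confirm any result by ab initio reconstruction, because templates can reproduce themselves from noise.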